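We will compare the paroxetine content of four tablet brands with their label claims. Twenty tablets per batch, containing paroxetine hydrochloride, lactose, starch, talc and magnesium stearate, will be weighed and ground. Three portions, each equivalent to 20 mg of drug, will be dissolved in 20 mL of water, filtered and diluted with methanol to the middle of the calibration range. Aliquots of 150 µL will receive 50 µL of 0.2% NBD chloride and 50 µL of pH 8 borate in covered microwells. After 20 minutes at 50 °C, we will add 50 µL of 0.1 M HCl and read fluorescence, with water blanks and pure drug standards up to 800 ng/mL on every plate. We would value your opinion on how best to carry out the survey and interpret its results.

Carry out the survey as planned and interpret the results as the mean paroxetine content of each batch. The method suits these tablets, and their excipients should not appreciably distort it.

NBD chloride reacts with paroxetine's secondary amine to give a fluorescent product, and the acid suppresses background from hydrolysed reagent. For an excipient to matter, it would have to reach the well in sufficient quantity to form a fluorescent product, consume the reagent or quench the signal. None of those listed contains an amine. Talc, magnesium stearate and most of the starch are insoluble in cold water and will be removed by filtration. Lactose dissolves, but its hydroxyl groups react poorly at pH 8, and it does not absorb at the visible wavelengths used.

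Dilution makes interference still less likely. Going from 1 mg/mL to about 400 ng/mL is a 2,500-fold dilution. Even 300 mg of lactose per portion would leave only about 6 µg/mL, or roughly 10 µM in the reaction, against about 2 mM NBD chloride. The reagent also exceeds the drug by more than a thousandfold, so competition for it is negligible.

Shake or sonicate the powder thoroughly, since 1 mg/mL is comfortably within the hydrochloride's water solubility, and make the dilution in two volumetric steps. Use the same final solvent for standards and samples, and distribute the brands across each plate. Subtract the blank, read concentrations from that plate's curve, and convert to milligrams per tablet using the dilution factor and mean tablet weight. Express the result as paroxetine base, as labels normally do.

Report each batch as a percentage of label claim, with the mean and standard deviation of its three portions, and compare it with the applicable pharmacopoeial limits, typically 90 to 110%. Because the tablets are pooled, that standard deviation describes sampling and analytical precision, and the mean describes the batch tested.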